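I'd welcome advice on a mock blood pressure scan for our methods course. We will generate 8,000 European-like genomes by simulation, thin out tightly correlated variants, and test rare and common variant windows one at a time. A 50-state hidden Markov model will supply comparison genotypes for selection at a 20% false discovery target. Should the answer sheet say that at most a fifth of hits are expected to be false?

No. In this kind of simulated European-like scan, those comparison genotypes, called knockoffs, give a false discovery rate above target in both variant classes.

Get the answer sheet's figure from your own genotypes. Pick a representative 200 kb stretch, plant known causal variants for a few hundred traits, and analyse each as the students will. For every run, divide the selected windows containing no causal variant by all selected windows, entering zero when there are none. Average rare and common results separately. If nearly every run is empty, enlarge the effects and repeat.

Where an average tops 20% by more than simulation error, print that rate. Alternatively, use five sets of sequential regression knockoffs, which rebuild each variant from its neighbours and their knockoffs plus shuffled residuals, and recheck. They hold the target in such thinned simulations.

"Do we actually know what makes the Markov version go wrong?"

The cause isn't settled. It copies rare-variant correlations less faithfully, which might let noncausal windows beat their controls, and haplotype estimation could be to blame. The simulation works either way, so run it and teach the measured rate.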